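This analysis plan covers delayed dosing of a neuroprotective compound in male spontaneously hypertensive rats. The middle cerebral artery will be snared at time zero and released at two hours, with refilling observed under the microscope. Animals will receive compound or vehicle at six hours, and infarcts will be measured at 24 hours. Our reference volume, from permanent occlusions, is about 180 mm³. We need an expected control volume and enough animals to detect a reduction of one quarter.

The permanent reference is a reasonable planning value here. It can be misleading when the artery is reopened late: in this model, restoring flow at six hours may yield around one and a half times the permanent volume, despite the earlier plateau. Our six-hour event is only the dose. Flow returns at two hours, when the expected infarct is roughly the same as with permanent occlusion, so no upward adjustment is needed.

We will accordingly assume 180 mm³ for vehicle animals and a target difference of 45 mm³. Group size will be 16 × (SD/45)² + 1, using the SD from our reference records, rounded up and increased for exclusions. This provides approximately 80 percent power at the two-sided 5 percent level.

Edema-corrected volumes will be compared between compound and vehicle groups by a two-sample t test, and the difference will be reported with its 95 percent confidence interval. Since the effect of release time is inconsistent among laboratories, we will check the planning value against our first vehicle animals.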